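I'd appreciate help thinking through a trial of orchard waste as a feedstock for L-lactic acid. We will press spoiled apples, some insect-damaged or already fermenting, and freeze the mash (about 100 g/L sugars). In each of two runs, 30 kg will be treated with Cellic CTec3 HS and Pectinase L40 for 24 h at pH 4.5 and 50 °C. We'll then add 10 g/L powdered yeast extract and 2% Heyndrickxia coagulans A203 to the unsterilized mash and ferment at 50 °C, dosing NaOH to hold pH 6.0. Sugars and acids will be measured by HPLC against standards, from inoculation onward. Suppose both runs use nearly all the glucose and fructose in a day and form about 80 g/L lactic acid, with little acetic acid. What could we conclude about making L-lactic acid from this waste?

Let's start with what the HPLC sees. An ordinary organic-acid column puts D- and L-lactate in one peak, whoever made them. So we should ask whether we could get 80 g/L if A203 did nothing and the fruit's own microbes did the work.

The mash is unsterilized, and wild lactic acid bacteria can make either isomer. But they first face 24 h at 50 °C and pH 4.5, then a large inoculum growing near its optimum. Typical fruit yeasts, acetic acid bacteria and most lactic acid bacteria compete very poorly at that temperature. Spores may survive, but they start far behind. To change our reading, contaminants would need to take a substantial share of the sugar. Without A203 we would expect a longer lag and probably more mixed products, and heterofermenters would give only about half the sugar as lactate. Near-complete conversion in a day, twice, with little acetate makes a takeover unlikely.

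We could also inherit lactate from the already fermenting apples. Our inoculation sample measures that, so we can subtract it. A few grams per litre would barely affect the production claim, although it could matter for purity: 2 g/L of D-lactate in 80 g/L leaves us at 97.5% L.

We could therefore conclude that this waste supports fast, efficient lactic acid production at 30 kg scale without sterilization, using these enzymes and yeast extract. Productivity would be roughly 3.3 g/L/h and apparent yield roughly 0.8 g/g, to be refined for starting lactate, measured starting sugars and NaOH dilution. The product is very probably predominantly L, because that is what H. coagulans makes. To quote an optical purity or claim polymer grade, we would need a chiral separation or D/L enzymatic assay on the final broth.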